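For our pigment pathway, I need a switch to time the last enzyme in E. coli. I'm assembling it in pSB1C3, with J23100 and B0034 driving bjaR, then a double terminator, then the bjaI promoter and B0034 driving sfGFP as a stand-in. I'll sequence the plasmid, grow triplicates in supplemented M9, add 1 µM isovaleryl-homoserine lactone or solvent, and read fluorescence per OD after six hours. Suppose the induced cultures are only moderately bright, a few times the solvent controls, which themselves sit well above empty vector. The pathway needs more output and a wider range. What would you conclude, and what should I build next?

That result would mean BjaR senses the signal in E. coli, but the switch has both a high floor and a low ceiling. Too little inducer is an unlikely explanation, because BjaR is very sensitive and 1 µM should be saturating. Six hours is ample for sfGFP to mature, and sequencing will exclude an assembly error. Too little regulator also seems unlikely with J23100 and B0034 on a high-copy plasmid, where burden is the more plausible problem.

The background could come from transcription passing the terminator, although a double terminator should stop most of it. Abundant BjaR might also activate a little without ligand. Burden and ligand-free activation both point to the same part, so it is worth asking what would be lost by making far less of it. If BjaR greatly exceeds its binding sites, a large reduction should cut the leak while leaving enough to activate. The likely cost is a need for more inducer, and 1 µM leaves ample room.

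The effect on output is something only experiment could reveal, and the data so far are limited. Heavily expressed BjaR tends to depress the induced signal, so weakening it can raise brightness a few times over. Burden may be the reason, but that is unproven.

My working conclusion is therefore excess activator. Build the same plasmid with B0033, nominally 1% of B0034, driving bjaR, and keep sfGFP translation strong. Compare full dose responses with the original, looking for a lower baseline and a higher plateau reached by 1 µM. Subtract empty vector and check that the new baseline is measurable before trusting the fold change.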